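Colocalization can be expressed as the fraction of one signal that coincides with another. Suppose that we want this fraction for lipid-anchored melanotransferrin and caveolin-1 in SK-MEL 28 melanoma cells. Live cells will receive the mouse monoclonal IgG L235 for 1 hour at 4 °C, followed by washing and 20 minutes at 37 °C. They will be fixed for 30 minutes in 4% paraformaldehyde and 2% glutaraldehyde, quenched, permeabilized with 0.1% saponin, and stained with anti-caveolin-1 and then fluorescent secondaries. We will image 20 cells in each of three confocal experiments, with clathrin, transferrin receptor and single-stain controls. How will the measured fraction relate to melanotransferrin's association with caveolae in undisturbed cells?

My first concern is that labelling could move the protein. Lipid-anchored proteins diffuse freely, and cross-linking them can gather them into patches at caveolae. Here the live cells see a bivalent antibody and then spend 20 minutes warm, so there is time for movement. But a monoclonal recognising one epitope on a monomeric protein can generally link only pairs. Extensive patching needs a further bridge, usually the polyclonal secondary, and that arrives after fixation. I'd expect any effect of the primary alone to be modest.

Could the secondary still cause patching afterwards? With brief formaldehyde fixation alone it could, because lipid-anchored proteins can remain mobile. Thirty minutes with 2% glutaraldehyde, however, should cross-link the protein and its bound antibody firmly in place. That also makes substantial redistribution by saponin unlikely. The cost is autofluorescence and possibly weaker caveolin staining, but quenching addresses the former, and the single-stain controls would show either problem.

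Then I consider what coincidence means optically. Caveolae are roughly 60 to 80 nm across, while confocal resolution is roughly 200 to 250 nm laterally, so some protein merely near a caveola will score as overlapping. That matters most if the overlap is low or the staining diffuse. The clathrin and transferrin receptor comparisons help judge this background, and shifting one channel within the same membrane region would put a number on it.

I therefore expect the fraction to be a reasonable reflection, at confocal resolution, of how surface-labelled melanotransferrin normally distributes relative to caveolin-1 after 20 minutes of trafficking, without major inflation from antibody-induced clustering. I'd keep the protocol and read overlap clearly above background as association with caveolin-positive structures, while not treating the percentage as a literal count of molecules inside individual caveolae.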